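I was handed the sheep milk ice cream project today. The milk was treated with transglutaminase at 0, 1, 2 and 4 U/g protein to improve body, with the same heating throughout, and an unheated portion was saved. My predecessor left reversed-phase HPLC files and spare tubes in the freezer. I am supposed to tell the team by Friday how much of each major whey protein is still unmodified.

A chromatographic peak includes everything that absorbs at that retention time. In enzyme-treated milk, that probably includes cross-linked products, so my whey peaks could climb while the actual monomers dwindle. The enzyme favours casein, but I can't assume it leaves the rest alone. I don't know how large the effect is in sheep milk, so I need to look.

I'll start by dividing each area by the heated, enzyme-free value. Anything convincingly above one points to interference. A value around one won't reassure me, because extra signal could be filling in for missing protein.

The spare tubes matter most. Changing the HPLC gradient would still separate by hydrophobicity, and I need separation by size. I'll load equal milk volumes on a non-reducing 4–20% SDS gel with standards, including the unheated portion to see heat effects. Monomer bands that fade with dose will mean modification, and calibrated densitometry will give percentages, though it won't establish folding.

If the gel isn't ready by Friday, I'll send the areas and say that survival is still unverified.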